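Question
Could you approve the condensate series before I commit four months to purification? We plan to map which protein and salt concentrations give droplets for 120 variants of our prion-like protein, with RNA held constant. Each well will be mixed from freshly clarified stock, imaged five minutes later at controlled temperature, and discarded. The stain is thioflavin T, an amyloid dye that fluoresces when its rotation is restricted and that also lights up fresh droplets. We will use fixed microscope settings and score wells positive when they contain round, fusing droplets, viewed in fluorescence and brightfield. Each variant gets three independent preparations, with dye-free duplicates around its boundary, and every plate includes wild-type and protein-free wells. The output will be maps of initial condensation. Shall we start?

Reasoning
Four months is a lot to commit, so I want to know whether a positive well will mean the same thing for every variant.

The protein starts as a stock that may contain aggregates, since prion-like proteins tend to form them. Fresh clarification removes the large ones that could seed assembly or pass for condensates. It could also remove different amounts from different variants, but that only shifts the map if concentration is taken from before the spin, and I see no reason to assume that. Small oligomers may remain, though erratic carryover should show up as disagreement among the three independent preparations.

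Then the protein meets salt, RNA and thioflavin T. Holding RNA constant means its ratio to protein changes across the map, but that simply defines the slice being measured, and it is the same for all variants. The dye gives me more pause. I know it is cationic and can bind RNA as well as protein assemblies, so it might move a boundary, perhaps differently in different mutants. Yet each variant has dye-free duplicates around its boundary, exactly where such a shift would show.

During the next five minutes, droplets form and some may begin to harden. Could the dye end up reporting amyloid propensity instead of condensation? That would matter if brightness were the score or the wells were followed for hours. Here the dye lights fresh droplets, the score requires roundness and fusion, and brightfield reveals droplets that stain poorly. Bright fibrils would fail that test. A variant that gels immediately would fail too, which is appropriate for a map of liquid droplets.

At the microscope, illumination could alter dyed droplets, but each well is viewed once and discarded, leaving little opportunity for damage to accumulate. Slow nucleation could put the five-minute boundary away from equilibrium, but the stated output is initial condensation. Temperature is controlled, and wild-type and protein-free wells cover plate drift and background.

None of my objections survives the design, and I am fairly confident in it. I approve starting as planned.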